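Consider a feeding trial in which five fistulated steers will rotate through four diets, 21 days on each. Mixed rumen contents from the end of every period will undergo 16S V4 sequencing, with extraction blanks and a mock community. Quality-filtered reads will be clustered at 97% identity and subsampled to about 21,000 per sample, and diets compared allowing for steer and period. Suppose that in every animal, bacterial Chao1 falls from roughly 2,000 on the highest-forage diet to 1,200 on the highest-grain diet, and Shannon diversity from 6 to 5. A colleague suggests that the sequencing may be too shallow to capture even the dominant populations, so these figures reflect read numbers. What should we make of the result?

The colleague's suggestion can be checked by arithmetic. At 21,000 reads, a population making up 1% of the amplicons is expected to give 210 reads, and one at 0.1% about 21. Even one at 0.02% is detected roughly 98% of the time. Dominant populations therefore cannot be missed for lack of depth. Every sample is also subsampled to the same count, so read numbers do not differ between diets.

Equal depth does not guarantee equal coverage, however. Chao1 is a lower-bound estimate that usually rises with further sequencing, and its shortfall need not cancel between communities. The more diverse forage community probably has the longer unseen tail, which would make the observed gap an underestimate. Conversely, a few abundant grain-adapted organisms could push rare taxa below detection, so some apparent losses may be declines. Neither effect much disturbs Shannon diversity, which depends chiefly on well-sampled taxa. With natural logarithms, a fall from 6 to 5 means going from about 400 to 150 equally common types.

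Sequencing errors can inflate Chao1 through spurious singletons, and extraction may recover organisms differently from fibrous and starchy digesta. To explain the result, these would have to create about 800 extra estimated clusters on forage and more than double its effective diversity in every animal. That is implausible with shared processing and mixed contents that include particle-associated bacteria. The mock community and blanks also provide checks on error and contamination.

The result should be accepted as a real, consistent fall in bacterial diversity from the highest-forage to the highest-grain diet, in keeping with rapid starch fermentation and lower pH favouring fewer organisms. The Chao1 values should be reported as estimates at 21,000 reads and 97% identity, since they are not complete species counts, but shallow sequencing does not explain the difference.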